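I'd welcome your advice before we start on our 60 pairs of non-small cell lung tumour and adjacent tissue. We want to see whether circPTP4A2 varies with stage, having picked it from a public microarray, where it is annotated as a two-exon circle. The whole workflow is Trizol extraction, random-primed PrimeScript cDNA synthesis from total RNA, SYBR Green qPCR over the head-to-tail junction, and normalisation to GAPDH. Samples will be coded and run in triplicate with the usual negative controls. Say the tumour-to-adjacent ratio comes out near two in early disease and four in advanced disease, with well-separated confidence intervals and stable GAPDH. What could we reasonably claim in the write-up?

If I picture myself as this circle, my first uncertain minutes come between vessel clamping and freezing. Having no free ends, I resist exonucleases while linear GAPDH message decays, so longer operations on advanced tumours could make me look more abundant. But my counterpart in adjacent tissue shares much the same wait, and faking a doubling would take about one extra cycle of GAPDH loss specifically in advanced tumours. Stable GAPDH argues against that.

In Trizol, the nucleases around me are denatured and my abundance is fixed. Random primers then find me without needing a poly(A) tail. The reverse transcriptase may travel around me repeatedly, overcounting my junction, but it does so in both tissues, so this largely cancels.

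Could my linear relatives impersonate me, with no RNase R to remove them? They lack my head-to-tail junction. Template switching can occasionally create one, but those rare products would have to rival my numbers and track stage to explain this result. A single melt peak and a sequenced amplicon would document my identity, and RNase R on a few samples would confirm the annotated circularity.

I therefore expect to be counted fairly. You could reasonably report that circPTP4A2, measured by back-splice junction qPCR relative to GAPDH, is about twofold higher than in adjacent tissue in early disease and fourfold higher in advanced disease, so its elevation is associated with stage in this cohort. That bulk-tissue association does not establish which cells make it, or that it drives progression or predicts survival.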